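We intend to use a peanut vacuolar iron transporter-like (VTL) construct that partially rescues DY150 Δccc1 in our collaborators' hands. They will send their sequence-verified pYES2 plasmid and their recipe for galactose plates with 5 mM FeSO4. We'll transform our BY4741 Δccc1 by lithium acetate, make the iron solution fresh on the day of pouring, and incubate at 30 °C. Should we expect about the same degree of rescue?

An old, oxidised iron stock is the first thing most people would fear when moving this assay between labs, but yours will be fresh.

You are, however, copying the DNA and the medium while substituting the organism that receives them. A phenotype established in one genetic setting doesn't always travel to another, even when the deleted gene is the same, because the remaining genes also shape growth.

Here the substitution is BY4741 for DY150, and that exact change can abolish a VTL's partial rescue. It is known for only a couple of proteins, and why it happens is unresolved, so yours might still work. But be prepared for growth no better than with empty vector. You might then doubt your collaborators' finding, or your own technique, with nothing wrong in either.

Have them put DY150 Δccc1 and its wild-type parent in the same parcel, and establish the assay in those first. Run empty vector in both strains and Arabidopsis VIT1 in the mutant, alongside the peanut construct, in fivefold dilutions with and without iron. That is the setting in which you can reasonably expect their result. If your BY4741 transformants fail, don't pick more colonies, which would all share that background. Test the plasmid in DY150 before calling it a failure to replicate.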